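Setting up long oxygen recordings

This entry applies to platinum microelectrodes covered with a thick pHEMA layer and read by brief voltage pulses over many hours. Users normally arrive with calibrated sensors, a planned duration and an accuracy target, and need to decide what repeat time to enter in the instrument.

1. Select 60 minutes by default. Frequent pulses can inflate current magnitude by tens of percent daily, even when oxygen has time to replenish.

2. Limit faster schedules to E/k pulses in total, because the gain accumulates. E is the permitted percentage drift, and k is provisionally 0.1% per pulse. A 6% allowance buys 60 readings.

3. Confirm k, which is poorly established and may vary between designs. Run the proposed and hourly schedules on at least three sensors apiece, for the whole duration, at constant oxygen and temperature without protein.

4. Regress the mean magnitude of each pulse's last 5 seconds on time. Use k = 100 × slope × interval / initial magnitude. Comparable values justify counting pulses.

5. Space readings further apart if drift or scatter is excessive, since diverging sensors defeat a shared correction.

6. Check air-saturated readings before and afterward. Gains suggest pulsing, and losses suggest fouling. These can cancel, so assess protein separately with infrequent pulses and a buffer control.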